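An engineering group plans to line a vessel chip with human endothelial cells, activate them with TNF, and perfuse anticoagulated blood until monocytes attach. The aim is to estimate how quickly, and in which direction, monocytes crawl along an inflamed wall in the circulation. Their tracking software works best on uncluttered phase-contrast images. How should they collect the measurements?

Ordinarily one would clear the blood with buffer, but that assumes crawling survives the exchange. Neutrophils around thrombi on collagen in hirudinated human blood slow and lose their upstream bias after washout at 200 s⁻¹ or stopped flow. For monocytes on endothelium, that is a risk to test.

Let M be mean speed or the mean cosine of the angle to the flow. In a washed channel, the change is ΔM(wash) = T + S + W, representing elapsed time, switching and washing. In a channel switched to more blood, ΔM(blood) = T + S. Subtraction gives W = ΔM(wash) − ΔM(blood), so two channels are needed.

For a few healthy donors, add fluorescent labels directly to the blood, run both channels at the same shear rate, and establish baseline speed and direction. Switch both at ten minutes and compare at matched times. If both deteriorate, investigate time or switching. If neither does, use buffer for that window. If only the washed cells change, track by fluorescence in flowing blood.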